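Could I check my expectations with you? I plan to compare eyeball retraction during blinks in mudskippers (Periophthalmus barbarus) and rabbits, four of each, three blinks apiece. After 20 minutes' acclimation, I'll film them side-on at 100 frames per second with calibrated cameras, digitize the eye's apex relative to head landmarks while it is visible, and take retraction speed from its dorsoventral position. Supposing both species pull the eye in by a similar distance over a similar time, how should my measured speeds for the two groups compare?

I'll start by following each eye through a blink. A mudskipper's eye sits raised on top of its head and drops down into the skull while the dermal cup closes over it. Seen from the side, that movement lies mostly in the image plane and along the dorsoventral axis. Even if its path were 25 degrees off vertical, I would still capture about 90% of the speed.

A rabbit's eye sits in an orbit that faces sideways. When the retractor bulbi contracts, the globe is pulled towards the orbital apex, mainly medially and somewhat backwards, while the third eyelid sweeps across. That is largely straight away from a side-on camera, and almost perpendicular to the axis I am scoring. If the path lies within roughly 10–20 degrees of horizontal, the vertical component is only about a third of the true speed or less. Discarding the other directions is therefore a small error in the fish but removes most of the signal in the rabbit, and calibration cannot restore it.

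I also wonder about the apex disappearing. The rabbit's lids and third eyelid cover the cornea during retraction, and the cup eventually hides the fish's eye, so I would sample only the early movement. A frame every 10 ms is adequate for a movement lasting roughly 100 ms or more, but the few visible rabbit frames might record globe rotation or lid movement as much as retraction. That adds uncertainty, though it is secondary to the axis problem.

So I expect your measured speeds to be much higher in the mudskippers, probably severalfold, with the rabbits near zero or erratic, even though the true speeds are similar. To compare them fairly, measure displacement along each species' own retraction axis. Keep the side view for the fish, add a synchronised dorsal or frontal view for the rabbits, ideally reconstructing both in three dimensions, and compare the same visible phase. Following the rabbit's globe after lid closure would need another method, such as ultrasound.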